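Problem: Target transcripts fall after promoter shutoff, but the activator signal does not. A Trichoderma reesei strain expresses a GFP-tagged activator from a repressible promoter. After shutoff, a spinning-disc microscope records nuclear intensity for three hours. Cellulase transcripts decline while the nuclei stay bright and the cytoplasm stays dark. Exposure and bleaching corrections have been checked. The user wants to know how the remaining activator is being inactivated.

Likely cause to exclude: The activator may be gone. GFP withstands proteolysis, and once released it appears to escape poorly from this fungus's nuclei. Neither dark cytoplasm nor better imaging establishes that it still has a partner.

Remedy: The decisive test is a Western blot of the cultures you image.

1. Check fusions at both ends by complementing a deletion strain, and use one that works.
2. Repeat the shutoff. At every time point, including zero, image and immediately freeze biomass.
3. Prepare cold extracts with protease inhibitors. Carry a stable fusion through the procedure to help detect breakdown in the tube.
4. Load about 20 µg per lane, including an untagged strain. Add far less extract from a GFP-only strain, and image that strain to see whether GFP equilibrates across the nuclear envelope.
5. Probe with anti-GFP, retaining the membrane from full-length fusion down to free GFP at about 27 kDa.
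6. From unsaturated bands, record loading-normalized full-length signal. Also calculate intact fraction = full-length signal / sum of all GFP-specific bands.
7. Compare both with fluorescence and transcripts. Blot nuclear fractions if you need the nuclear amount.
8. To test turnover, add cycloheximide, starting around 50 µM, and see whether the full-length band fades before the fluorescence does.

Interpretation: A consistently high intact fraction supports using brightness and makes inactivation worth investigating. A falling fraction means abundance must be read from the full-length band. If that band declines too, activator loss may explain the transcripts. Just after expression starts, the error can run the other way, since GFP needs roughly 30 minutes to mature.

Cautions: Degradation within nuclei is inferred, and there is no established correction factor. Some fusions remain largely intact, so check each one. Without a blot, report persistent nuclear fluorescence and state that intact activator is undetermined and may have decreased.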